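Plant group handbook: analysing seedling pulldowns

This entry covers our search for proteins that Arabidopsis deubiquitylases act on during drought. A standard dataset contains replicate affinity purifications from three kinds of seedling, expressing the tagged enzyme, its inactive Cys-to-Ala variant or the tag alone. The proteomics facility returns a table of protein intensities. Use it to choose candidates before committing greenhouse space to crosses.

Intensities reflect what stayed on each bait through washing. An inactive variant may accumulate substrates, or it may fill with free ubiquitin and lose them. Requiring enrichment in the variant over wild type can therefore eliminate real targets.

1. **Compare each bait with the tag alone and merge the hits.** This matters most, because it lets wild type find what the variant misses. Begin with twofold enrichment at a 5% false discovery rate.
2. **Retain reproducible wild-type-only proteins.** Their missing values in the variant may reflect a blocked active site.
3. **Label hits with bait-normalised log2(variant/wild type).** Positive values point to trapping and negative values to dependence on an intact or vacant site. No value disqualifies a candidate.
4. **Probe eluates for ubiquitin, including 8–17 kDa.** Evidence for blockage is slim and comes from outside plants, so check each enzyme. Strong variant-specific mono- or di-ubiquitin gives step 2 proteins priority, while a high smear fits trapping.
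5. **Validate before crossing.** Use reciprocal immunoprecipitation and an assay with recombinant enzyme, because binding does not establish ubiquitin removal.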